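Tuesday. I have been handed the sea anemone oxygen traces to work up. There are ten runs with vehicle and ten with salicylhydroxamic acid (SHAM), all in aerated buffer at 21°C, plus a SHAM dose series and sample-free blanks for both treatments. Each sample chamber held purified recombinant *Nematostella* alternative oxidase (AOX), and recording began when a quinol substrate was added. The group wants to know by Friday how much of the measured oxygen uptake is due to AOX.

My first thought is to take vehicle minus SHAM, so I should recall when that goes wrong. In intact, unstressed animals, a high dose of SHAM or cyanide alone can push oxygen use to two or three times normal, and stress can abolish or flip the effect. Labs do not all see this, so it needs checking with each drug alone. With live anemones, I would rely on the cyanide rate minus the rate with cyanide plus SHAM.

That trouble requires other oxygen-consuming processes that can respond to the drug. These chambers contain one purified enzyme. There is no cytochrome pathway to take up diverted electrons, no ATP demand to meet and no tissue oxidase to stimulate. The quinol can oxidize by itself, but the blanks capture that. Ordinary subtraction is right here, and cyanide would have no cytochrome oxidase to block.

I will work through it as usual.

1. I will confirm from the run sheet that solvent, pH, substrate concentration and preincubation time match between treatments.
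2. I will fit the initial linear part of each trace over the same window, before substrate or oxygen runs low.
3. I will subtract each treatment's blank slope to remove electrode drift and quinol autoxidation.
4. I will check in the dose series that the working SHAM concentration lies on the inhibition plateau, since partial inhibition would understate the activity.
5. I will calculate AOX rate = corrected vehicle rate − corrected SHAM rate, with a confidence interval from the replicate runs.
6. I will divide that by the total vehicle rate to give AOX's fraction of measured uptake. I will also use chamber volume and protein mass to express it as specific activity.

Friday's summary will give these as the SHAM-sensitive activity of the enzyme under our assay conditions. The design needs no extra treatment groups.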